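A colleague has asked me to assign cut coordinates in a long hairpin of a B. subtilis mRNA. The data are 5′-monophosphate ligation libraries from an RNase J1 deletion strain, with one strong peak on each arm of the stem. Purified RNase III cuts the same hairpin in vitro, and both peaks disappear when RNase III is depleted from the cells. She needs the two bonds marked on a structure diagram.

Can I take these positions as they stand? In this background, peaks are displaced when the initial cut leaves a 5′-hydroxyl, as with EndoA or the glmS ribozyme. Those ends enter the library after an unidentified activity removes two nucleotides and exposes a monophosphate.

This hairpin, however, is cut by RNase III, as both the purified enzyme and the depletion indicate. RNase III leaves a 5′-monophosphate that is ready for ligation. Each peak should therefore mark the first nucleotide after its cut, and moving it would introduce an error.

I will do the routine peak check, dividing each count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. I want a ratio above 7.5 and more than 10 reads per million coding-sequence reads. I will also normalize to local RNA abundance when plotting the depletion.

Then I will draw an arrow at the bond immediately 5′ of each peak nucleotide and send her the diagram with the coordinates as mapped.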